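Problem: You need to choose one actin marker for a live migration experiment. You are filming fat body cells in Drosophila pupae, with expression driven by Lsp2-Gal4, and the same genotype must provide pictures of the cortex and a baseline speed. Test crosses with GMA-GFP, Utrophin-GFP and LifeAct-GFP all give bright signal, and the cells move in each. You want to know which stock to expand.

The speed will come from cells carrying an actin-binding protein, which can change how they move. Expand the LifeAct-GFP stock, since it has no significant effect on speed with this driver. Utrophin-GFP slows the cells and produces thick bundles and a dense, overly stable meshwork. GMA-GFP also alters speed, but without those signs, so neither its appearance nor its earlier use in fat body makes it safe.

To confirm your choice:

1. Drive nuclear mCherry with and without the reporter.
2. Film about 20 pupae of each for three hours, from about 16 hours after puparium formation, matching body region and frame interval.
3. Track nuclei, correct errors and keep tracks of at least 90 minutes.
4. Divide path length by duration and average per pupa.
5. Calculate bias as (reporter speed / control speed) − 1, with a confidence interval across pupae.

Accept the stock if the bias is tolerable and confocal movies show normal actin waves. LifeAct is not proven inert, so recheck after changing insertion, fluorophore, driver or tissue.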